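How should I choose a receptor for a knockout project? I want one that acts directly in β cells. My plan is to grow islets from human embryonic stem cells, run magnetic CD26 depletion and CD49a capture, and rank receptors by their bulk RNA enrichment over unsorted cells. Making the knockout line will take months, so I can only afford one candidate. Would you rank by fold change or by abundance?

Before choosing either ranking, find out which cells supply the RNA. Somatostatin-producing δ cells can come through that sort with the β cells and account for about one cell in six. A δ-cell receptor could therefore rank well, and you could spend months deleting a gene that your β cells barely express. These cells lack insulin, and the usual pairing of insulin with glucagon or SLC18A1 won't tell you what they are.

This is established for one embryonic line and protocol, and labs have had mixed results, so look at your own material.

1. Save some unsorted cells and some of the CD49a+ fraction.
2. Stain both for insulin, somatostatin and nuclei. Include a control with the primary antibodies left out.
3. Under the microscope, score several hundred nuclei per sample and divide the number of somatostatin-only cells by the total. Look closely at clumps, where a δ cell against a β cell can pass for one cell with both hormones.
4. If somatostatin-positive cells are obvious in the input but scarce after capture, keep your usual panel and rank as you intended. If you see none in either sample, confirm that the stain works before going further.
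5. If there are enough δ cells to influence the ranking, state their percentage and label the data β-enriched. Treat the top hits as candidates whose cell type is still open.
6. In that case, co-stain each shortlisted receptor with insulin and with somatostatin. Clear signal in β cells with next to none in δ cells argues against a δ source.
7. Repeat the count whenever you change line or protocol, including when you sort the knockout line.

The hormone stain removes no cells, so their RNA will still be in your data. If you find substantial carryover, let step 6 decide, and knock out a receptor that you can see in insulin-positive cells.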